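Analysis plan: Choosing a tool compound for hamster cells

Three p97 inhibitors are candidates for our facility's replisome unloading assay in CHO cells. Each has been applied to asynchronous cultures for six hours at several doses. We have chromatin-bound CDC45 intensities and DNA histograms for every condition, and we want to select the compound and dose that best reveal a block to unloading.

Ordinarily, one would discard doses that distort the histogram and choose the brightest remaining CDC45 signal. That rule could reward a dose that freezes all phases, preserving the histogram while trapping CDC45 at stalled forks. Human lines appear to respond this way, and we must check whether hamster cells do.

1. We will label parallel wells with 10 µM EdU for 20 minutes before dosing, fix a baseline, and wash the rest into compound or vehicle.
2. We will harvest halfway, at six hours and at the piloted end of control S phase, staining for EdU, DNA and phospho-histone H3.
3. Our deciding measure will be the rise in (mean DNA − G1 peak)/(G2 peak − G1 peak) among undivided labelled cells. Vehicle wells must show movement.
4. We will also score labelled 4N and G1 cells, mitotic fractions, and endpoint EdU uptake in separate wells.

Only conditions with normal progress and synthesis will be ranked by G2 CDC45. Depletion of LRR1 or UBXN7 will provide confirmation, and will replace the compounds if none qualifies.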